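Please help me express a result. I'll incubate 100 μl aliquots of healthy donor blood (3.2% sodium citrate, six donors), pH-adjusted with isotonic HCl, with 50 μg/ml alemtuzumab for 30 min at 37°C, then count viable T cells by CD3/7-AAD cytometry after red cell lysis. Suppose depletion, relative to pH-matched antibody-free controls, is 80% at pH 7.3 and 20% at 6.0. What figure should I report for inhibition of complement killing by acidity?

Alemtuzumab coats the abundant CD52 on T cells and activates the classical complement pathway, which lyses them within minutes. Cell-mediated killing generally takes hours, so depletion at 30 min should be mainly due to complement. Your pH-matched controls account for cells lost to acid or handling alone.

Citrate deserves a thought because it binds the calcium and magnesium that complement needs. However, the 80% depletion at pH 7.3 shows that enough activity remains. Both conditions contain the same citrate, and acidification weakens its hold on these ions, so greater chelation cannot explain the reduced killing at pH 6.0.

Report 75% inhibition, calculated as 100 × (1 − 20/80). The absolute difference is 60 percentage points. Calculate inhibition separately for each donor, then give the mean and confidence interval for the six, using viable T-cell counts per volume of blood. You could write: "Lowering the pH from 7.3 to 6.0 reduced alemtuzumab-mediated T-cell depletion in citrated whole blood from 80% to 20%, a relative inhibition of 75%."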